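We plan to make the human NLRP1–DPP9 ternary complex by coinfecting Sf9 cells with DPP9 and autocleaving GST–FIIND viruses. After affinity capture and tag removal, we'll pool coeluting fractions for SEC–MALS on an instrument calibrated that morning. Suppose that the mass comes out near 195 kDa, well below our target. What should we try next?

Best answer: I wouldn't blame the detector, given the fresh calibration.

Your earlier checks show association, whereas your goal needs an additional component in place. Checks that stop short of the last requirement overcount successes. Stem-cell-derived pancreatic progenitors, for instance, can carry both identity markers yet yield few insulin-making cells, possibly through altered patterning.

Coelution is your identity marker, and 195 kDa would be DPP9 dimer alone. Repeating the purification would probably just cost you another batch.

FIIND can remain tightly assembled after autocleavage, providing too little free UPA, and its weak binary complex with DPP9 comes apart on dilution. Not every lab finds this, so test it side by side. Add a third virus with SUMO fused directly to UPA residue 1213, letting cellular proteases expose the native N-terminus. Inject both preparations at 0.5–1 mg/ml, and look for a leading peak of 250–265 kDa that depends on the added UPA.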